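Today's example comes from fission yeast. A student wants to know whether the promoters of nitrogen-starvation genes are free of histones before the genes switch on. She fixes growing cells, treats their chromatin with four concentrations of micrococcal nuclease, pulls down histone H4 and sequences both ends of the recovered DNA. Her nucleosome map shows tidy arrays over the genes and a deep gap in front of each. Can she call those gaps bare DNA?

Not yet. A fragile nucleosome is cut internally even by gentle digestion, so its DNA falls below the usual size window. Plotting every length won't rescue it, since short pieces may be just a few percent of the library. They need their own track and their own denominator.

First, she turns off filters that discard short inserts and divides each digest into fragments below 140 bp and fragments of 140–200 bp, checking that the boundary sits just under the mononucleosome peak.

Second, she merges agreeing replicates within each concentration and converts each class to counts per million of its own total.

Third, and this matters most, she calls candidates from the gentlest digest's short fragments. Ordinary nucleosomes come from the longer class, pooled over digests.

Fourth, she requires five fragments per candidate, plus either no overlap with an ordinary nucleosome or a fourfold excess of normalized short over long signal in the gentlest digest. That removes debris from merely accessible nucleosomes.

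Fifth, she regresses log2(normalized short signal + pseudocount) on log2(concentration). The pseudocount is the median of the sample medians. She subtracts the slopes' GC trend using LOESS with span 0.1.

Sixth, she plots these scores against rank, scaling both axes to a range of one. The low tail is fragile, up to where the smoothed curve's slope first falls below one. A promoter qualifies if such a position lies within 200 bp upstream of its start site.

Before trusting an absence, she calculates fragment count × repeat length / mappable genome size, aiming above 240 overall and 1.3 for the gentle short class. Even then, a missing call doesn't prove bare DNA.

The evidence comes mostly from flies and budding yeast, so she should inspect her own profiles. Expect a short-fragment peak inside the gap with gentle digestion, and short fragments tracing the ordinary array with heavy digestion.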